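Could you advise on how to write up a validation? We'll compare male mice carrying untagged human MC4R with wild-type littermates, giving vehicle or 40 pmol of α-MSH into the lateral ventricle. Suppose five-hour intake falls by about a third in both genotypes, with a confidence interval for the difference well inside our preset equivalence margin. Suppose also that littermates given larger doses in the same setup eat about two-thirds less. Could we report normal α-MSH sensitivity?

Yes, you could. A matching response can mislead when it comes only from a high dose, or from an agonist the animal doesn't make. You would be using the mouse's own agonist at a dose that gives littermates a clear response, about half of what larger doses achieve. Agreement at that submaximal level is the evidence you need.

Go ahead with your planned comparison. Show each genotype's response relative to vehicle, give the difference with its confidence interval, and report that these males have normal sensitivity to α-MSH in the feeding assay.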